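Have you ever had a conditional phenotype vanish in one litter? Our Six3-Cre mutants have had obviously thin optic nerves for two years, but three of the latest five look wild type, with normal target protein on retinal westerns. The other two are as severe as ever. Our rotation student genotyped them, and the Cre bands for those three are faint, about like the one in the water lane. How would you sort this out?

Those three are most likely Cre-negative mice miscalled through PCR contamination. A band no stronger than the water lane isn't a positive, and normal nerves and protein agree.

Take fresh tissue from all five and rerun with new water, mix and primer dilutions, including an internal control amplicon, known positive and negative DNA, and a blank. Set up with filter tips, away from the gel bench.

If they really carry Cre, confirm that they're flox/flox, then test any remaining retina for the recombined allele, since Six3-Cre activity can vary. Poor deletion would be a reason to change breeders.

Recheck other mice typed with those reagents, especially new breeders, and show the student why a band in the blank voids the run.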